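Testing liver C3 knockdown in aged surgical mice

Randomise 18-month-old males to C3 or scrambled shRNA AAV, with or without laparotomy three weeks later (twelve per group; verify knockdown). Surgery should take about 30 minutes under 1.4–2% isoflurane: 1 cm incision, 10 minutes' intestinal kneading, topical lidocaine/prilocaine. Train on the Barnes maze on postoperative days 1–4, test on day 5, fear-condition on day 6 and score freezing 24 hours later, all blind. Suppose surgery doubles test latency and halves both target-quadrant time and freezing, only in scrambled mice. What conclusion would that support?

Let's follow the mouse. It receives virus, has three weeks to settle, then undergoes half an hour of anaesthesia and gut handling. The next day it is on a bright, open maze, probably still sore. By day 5 much of the acute discomfort should have eased, and when we score freezing it has had a week to recover.

Could we be measuring a sore, sluggish animal and calling it forgetful? Slowness could certainly lengthen latency, so we wouldn't trust that measure alone. But it explains a halving of target-quadrant time less readily, and an inactive or anxious mouse should, if anything, score as freezing more. Ours freezes half as much. To explain everything without memory, we would need a large performance effect that slows the mouse on day 5 and makes it more active on day 7. That is unlikely, and tracked speed and pre-shock freezing offer a simple check. The virus is also a poor explanation, since all groups receive AAV and each construct has its own unoperated control.

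Discomfort during early training could weaken maze learning. However, fear conditioning starts on day 6, well after the worst of it, and shows a deficit too. Because both tasks are learned after surgery, we simply cannot separate acquisition from retention.

With knockdown verified and a surgery-by-shRNA interaction, we would conclude that lowering liver C3 protects aged male mice against early postoperative learning and memory impairment. That supports a contribution from liver-derived C3, while leaving open whether it acts in the brain or through peripheral inflammation.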